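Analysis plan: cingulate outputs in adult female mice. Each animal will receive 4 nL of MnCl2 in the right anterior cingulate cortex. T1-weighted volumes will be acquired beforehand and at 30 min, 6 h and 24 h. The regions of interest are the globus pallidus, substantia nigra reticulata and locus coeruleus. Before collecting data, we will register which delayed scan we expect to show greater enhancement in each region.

We predict that locus coeruleus intensity will fall between 6 and 24 h, although it lies farthest away. Transport at about 5 mm/h delivers Mn(II) well before 6 h, and this direct target should then fade as the injection site empties. Pallidum and nigra should rise, possibly supplied through the loaded striatum.

Using aligned, normalized images, we will calculate 100 × (S(t)/S(30 min) − 1) from mean regional intensity S and compare times in a mixed model with animal as a random effect. Because these predictions rest on limited evidence from males, we will also verify source fading.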